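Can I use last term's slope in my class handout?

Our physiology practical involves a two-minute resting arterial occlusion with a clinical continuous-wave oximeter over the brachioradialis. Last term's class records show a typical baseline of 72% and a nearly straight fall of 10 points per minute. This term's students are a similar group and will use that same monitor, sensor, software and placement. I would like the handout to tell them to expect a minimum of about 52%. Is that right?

Yes. The expected minimum is the baseline minus the rate times the duration, so 72 − 10 × 2 = 52%.

Borrowing a slope causes trouble when it comes from a different instrument, probe geometry or muscle, because reported saturation depends on what is sampled and how the signal is processed. Your figure could badly overpredict the fall on a time-domain system, for example. Here, though, it comes from the very monitor, sensor and site the students will use, in similar people. Your records are the right reference, and they need no adjustment. They also cover the full two minutes, so you are not extrapolating.

Print "about 52%" and add the spread from last term, so that nobody takes ordinary variation for a mistake. Then run the practical as usual. Have students record a stable baseline, inflate the cuff, confirm that the finger pulse has gone, and fit the first minute of the decline. Tell them to keep recording after release to catch the recovery and overshoot.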